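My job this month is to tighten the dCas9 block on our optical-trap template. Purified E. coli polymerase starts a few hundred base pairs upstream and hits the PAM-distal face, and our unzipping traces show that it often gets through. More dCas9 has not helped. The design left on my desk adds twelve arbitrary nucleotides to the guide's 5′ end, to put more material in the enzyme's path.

I expect that design to leak more. Polymerase evicts dCas9 by closing the bubble and peeling off the guide, and twelve loose nucleotides probably make peeling easier to begin. What I need is an extension that holds on to something. I will make it a six-nucleotide inverted repeat that pairs with the displaced DNA strand, which should cut read-through severalfold. Little is known about tail length, so the twelve-base design becomes my control, run beside the bridging and unmodified guides with identical chase time and GreB.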